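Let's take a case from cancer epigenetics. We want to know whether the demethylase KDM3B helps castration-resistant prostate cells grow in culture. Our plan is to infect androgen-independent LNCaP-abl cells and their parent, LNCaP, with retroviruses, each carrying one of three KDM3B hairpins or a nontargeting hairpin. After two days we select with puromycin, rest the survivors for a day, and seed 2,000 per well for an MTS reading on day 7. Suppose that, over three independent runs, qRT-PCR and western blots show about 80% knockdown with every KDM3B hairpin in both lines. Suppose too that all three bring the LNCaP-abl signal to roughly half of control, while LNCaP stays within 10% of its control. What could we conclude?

A hairpin can slow growth by silencing unintended transcripts or by overloading the RNA interference machinery. For unintended silencing to explain this result, however, three different sequences would each have to halve the LNCaP-abl signal while sparing its close relative. That is unlikely, provided they have different seed sequences. General toxicity is also a poor explanation, because the nontargeting hairpin controls for infection, selection and much of the hairpin burden, and LNCaP tolerates the same constructs at equal knockdown.

MTS measures reducing activity, so lower metabolism per cell could contribute. To account for the whole effect, activity per cell would have to halve in just one line with no change in cell number. Fewer cells is the likelier reading, since modest slowing compounds over a week, and a direct count would confirm it.

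The reasonable conclusion is that KDM3B supports the growth of LNCaP-abl in culture, and that these cells are more sensitive to its depletion than parental LNCaP under the conditions used. The data do not distinguish slower division from increased death, show that demethylase activity is required, or establish that LNCaP could tolerate complete loss. Extending the finding to castration-resistant cancer generally would require other models.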